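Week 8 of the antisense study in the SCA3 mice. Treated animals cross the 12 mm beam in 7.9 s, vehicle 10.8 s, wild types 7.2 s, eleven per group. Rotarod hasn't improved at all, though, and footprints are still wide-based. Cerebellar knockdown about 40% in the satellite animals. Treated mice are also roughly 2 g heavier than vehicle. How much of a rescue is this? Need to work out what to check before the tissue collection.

This looks like a partial rescue of one measure. Treated mice recover about 80% of the beam time deficit (2.9 of 3.6 s), but with rotarod and stance unchanged, I can't claim restored coordination. A limited benefit is plausible at 40% knockdown.

First I need the confidence interval for treated versus vehicle, plus individual values and any baselines, since a few slow vehicle mice could drive this. Then I'll score beam videos blind for hindfoot slips, pauses and moving time, filming a fresh session if necessary. I'll also mark each trial as a walk, crawl or failure, since impaired mice can sometimes crawl at walking speed. That may not hold in this line, so I'll compare crawled and walked times. Fewer slips with upright walking would support better coordination, while fewer pauses alone would suggest motivation or general health. Adding 10, 8 and 6 mm beams should help if that's ambiguous.

The extra 2 g could be a benefit in itself and could also mask a rotarod gain, because heavier mice tend to fall sooner. I'll plot latency against weight within groups, check sex balance, and compare stance width allowing for body size. Grip and a short open field session will cover strength and activity.

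At collection, I'll freeze half of each brain for mutant ATXN3 RNA and protein, and fix half for nuclear ataxin-3 and calbindin staining. I need deep cerebellar nuclei, pons and spinal cord sampled separately, since poor knockdown there could explain the remaining deficits, and I'll compare each animal's knockdown with its behavior.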